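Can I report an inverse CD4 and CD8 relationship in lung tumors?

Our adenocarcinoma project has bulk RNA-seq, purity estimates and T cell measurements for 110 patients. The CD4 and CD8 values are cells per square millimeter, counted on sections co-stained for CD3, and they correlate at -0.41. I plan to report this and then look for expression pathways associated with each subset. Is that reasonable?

Dismissing this as a deconvolution artifact would wrongly discard a direct observation. That artifact arises when both subsets are inferred by linear-scale least squares, where a few genes extreme in tumors can tip signal between similar references. For such estimates, r ≤ -0.3 prompts rounds of excluding every tumor's leading signature gene cohort-wide and refitting.

Your values are counted cells, so no transcript could have shifted signal between them. Inspect the scatterplot, report the correlation with a confidence interval, and carry on with the pathway analysis without pruning genes.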